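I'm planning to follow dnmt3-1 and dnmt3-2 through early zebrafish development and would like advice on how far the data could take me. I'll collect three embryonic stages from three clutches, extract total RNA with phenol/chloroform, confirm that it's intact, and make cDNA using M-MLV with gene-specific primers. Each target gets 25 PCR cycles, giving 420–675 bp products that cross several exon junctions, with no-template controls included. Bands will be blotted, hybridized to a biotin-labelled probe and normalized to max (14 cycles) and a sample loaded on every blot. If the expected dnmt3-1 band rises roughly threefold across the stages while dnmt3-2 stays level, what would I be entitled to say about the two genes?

RT-PCR with blotting identifies a product by both size and sequence, and its signal tracks starting transcript as long as amplification remains below plateau, which is reasonable to expect at your limited cycle numbers. Phenol/chloroform preparations can carry genomic DNA, but your products cross several exon junctions. A genomic template would include the introns and give a much larger product or none, so it would not add to the expected 420–675 bp bands. The no-template controls cover stray amplicon in the reagents.

If the three clutches agree, you can say that dnmt3-1 transcript rises roughly threefold relative to max across these stages, while dnmt3-2 shows no detectable change. The two genes therefore have different temporal expression profiles, consistent with distinct regulation in early development. Describe the fold change as semi-quantitative, and make comparisons within each gene, since primer and probe efficiencies differ. The conclusion concerns steady-state RNA in whole embryos, and it gives you good grounds to examine next where each gene is expressed and what it does.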